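Cas12a assays are meant to find one DNA sequence in a mixed sample. I note that an assay which is quick in clean buffer can drag amid unrelated DNA, probably because near matches keep the enzyme occupied. More generally, performance measured alone can overstate performance among rivals for the same resource.

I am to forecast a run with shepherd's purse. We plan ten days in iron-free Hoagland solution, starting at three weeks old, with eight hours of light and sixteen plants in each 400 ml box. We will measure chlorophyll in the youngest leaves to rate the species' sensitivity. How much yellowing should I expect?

Each plant will have fifteen rivals for one pool, and a smaller share should mean less of whatever that pool causes. Neighbours take up dissolved metals much as decoys tie up enzyme. The analogy can't tell me which metals count, but Arabidopsis suggests manganese and zinc. They come in through its induced iron-uptake machinery and probably aggravate chlorosis, and crowding or diluting both keeps it greener. So I suspect that 25 ml per plant will give mild yellowing, and that we would underrate this relative's sensitivity.

The DNA assay should be tested with its competitors present, whereas I want the full response and should thin mine out. I'll add boxes of one and four plants, with manganese and zinc at full strength and matching iron-fed controls. If the lone plants lose the most chlorophyll, we'll rate the species at one per 400 ml.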